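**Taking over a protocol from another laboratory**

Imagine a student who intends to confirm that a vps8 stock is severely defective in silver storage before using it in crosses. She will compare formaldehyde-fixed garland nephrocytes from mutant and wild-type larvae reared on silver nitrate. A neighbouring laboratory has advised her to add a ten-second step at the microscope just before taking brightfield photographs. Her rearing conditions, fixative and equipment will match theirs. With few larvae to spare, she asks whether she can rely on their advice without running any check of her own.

She can rely on the step for this comparison, but she should keep one small check, because brown colour alone does not identify silver.

The step is a deliberate flash of UV. Deposits in fixed garland cells from silver-fed larvae are sometimes merely pale yellow, which is the drawback of photographing them untreated. Following the exposure, wild-type cells display obvious brown granules and vps8 cells are nearly devoid of them. She can count on that difference more firmly than on the idea that the light changes the colour for good. It may act by converting silver compounds to the metal, but it could also darken something else in the lysosomes. Her procedure should therefore run in this order.

1. Rear larvae from the egg on 20 g yeast in 35 ml of 1.5% agar, with 0.005% AgNO3 in the test vials and none in the control vials.
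2. At the wandering third-instar stage, dissect the cells in PBS and give them 30 minutes in 4% formaldehyde in PBS at room temperature.
3. Set aside a few wild-type preparations from each food. Image them at 0, 10 and 20 seconds of total UV, and accept the colour as silver only if the silver-free ones gain no brown granules.
4. Bring each remaining preparation into view using brightfield alone, to keep the doses equal.
5. Shine the 100 W mercury lamp (HBO 100) through the DAPI set (Zeiss 49) for 10 seconds. Treat controls and blank-looking cells identically, with no change of optics.
6. Take brightfield images at one camera setting, merging several focal planes from a 40x/0.75 objective.

Ten seconds is a working dose that has not been shown to be the best, and she does not need to optimise it. She should spend a few larvae on step 3 and, once the silver-free cells pass, use 10 seconds throughout.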